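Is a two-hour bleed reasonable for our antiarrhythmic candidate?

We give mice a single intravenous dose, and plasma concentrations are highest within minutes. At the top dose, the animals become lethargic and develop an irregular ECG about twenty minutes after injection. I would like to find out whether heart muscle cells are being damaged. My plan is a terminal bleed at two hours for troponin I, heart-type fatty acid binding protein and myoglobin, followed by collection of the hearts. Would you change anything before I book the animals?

Your two-hour bleed is a sensible choice.

An early sample becomes a problem when one dose leaves mice looking well for days before they sicken. Injury may then take hours to start, and markers can rise and fall before anyone sees signs, leaving damage that routine histology may miss. That situation calls for samples at about 24 and 48 hours, plus 6–8 hours if possible.

Your mice are lethargic and have an abnormal rhythm at twenty minutes. There is no long quiet interval to search, and such immediate signs support sampling at one to three hours. Go ahead as follows.

1. Randomize mice to compound or vehicle, and record when signs begin in each animal.
2. Collect blood at two hours. If a mouse reaches a humane endpoint sooner, sample it at euthanasia and note the time.
3. Bleed the controls on the same schedule, with the same anesthetic and technique. Avoid cardiac puncture if you can, because the needle itself can release the proteins you are measuring.
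4. Look for agreement among the three markers, but trust troponin most. The other two also come from skeletal muscle.
5. Fix some of each heart in glutaraldehyde for electron microscopy alongside your usual sections. Normal light microscopy this early would not cancel a troponin rise.

If troponin clearly exceeds the vehicle values, you have evidence of heart muscle injury. If it does not, report that no rise was detected at two hours. A drug can disturb rhythm without killing cells, and one sample cannot speak for later times.

Experience with marker timing is mixed across laboratories and may not transfer between compounds. Check yours with a short time course if animals are available, starting with one and three hours.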